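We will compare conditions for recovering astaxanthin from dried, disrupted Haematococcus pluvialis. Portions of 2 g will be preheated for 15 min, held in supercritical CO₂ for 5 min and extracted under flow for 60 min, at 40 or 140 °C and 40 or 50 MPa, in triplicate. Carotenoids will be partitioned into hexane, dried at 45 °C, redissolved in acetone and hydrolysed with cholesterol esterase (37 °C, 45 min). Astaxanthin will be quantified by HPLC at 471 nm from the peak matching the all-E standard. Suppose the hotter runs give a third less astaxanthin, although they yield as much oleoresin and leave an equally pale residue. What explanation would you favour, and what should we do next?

The obvious reading is that 140 °C destroyed a third of the astaxanthin. The pigment is heat sensitive, and equal oleoresin yields with equally pale residues argue against poorer extraction. Neither observation shows that the pigment survived, since the oleoresin is mostly lipid and degradation also removes colour.

However, the assay counts only the all-E peak. Heat converts all-E astaxanthin into Z isomers, chiefly 9Z and 13Z, which usually elute separately and would go uncounted. For this to distort the comparison, conversion would have to be extensive and differ between treatments. Both are likely here, because up to 80 minutes at 140 °C is ample to isomerise a substantial share, whereas 40 °C should change little. The drying and hydrolysis steps are mild and common to all samples, so they would not account for the gap. Oxygen is also scarce under CO₂, which limits oxidation without preventing isomerisation. A fall of a third in all-E is thus quite possible with much less loss of total astaxanthin.

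The next step is to re-examine the chromatograms for neighbouring peaks that grow in the hot runs, rerunning the extracts on a C30 column with diode-array detection if necessary. Z isomers have slightly blue-shifted maxima, and 13Z shows a marked additional band near 370 nm. A heat-isomerised standard will help assign them. Sum all the isomers using appropriate response factors, because Z forms absorb less strongly at 471 nm, and compare the totals at each pressure. Any shortfall that remains would point to true degradation.

I favour isomerisation as the main explanation, with some degradation possible alongside it. Report total astaxanthin and the all-E fraction separately. The milder conditions are better if all-E is the desired product, but these data do not yet show that they recover more astaxanthin overall.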